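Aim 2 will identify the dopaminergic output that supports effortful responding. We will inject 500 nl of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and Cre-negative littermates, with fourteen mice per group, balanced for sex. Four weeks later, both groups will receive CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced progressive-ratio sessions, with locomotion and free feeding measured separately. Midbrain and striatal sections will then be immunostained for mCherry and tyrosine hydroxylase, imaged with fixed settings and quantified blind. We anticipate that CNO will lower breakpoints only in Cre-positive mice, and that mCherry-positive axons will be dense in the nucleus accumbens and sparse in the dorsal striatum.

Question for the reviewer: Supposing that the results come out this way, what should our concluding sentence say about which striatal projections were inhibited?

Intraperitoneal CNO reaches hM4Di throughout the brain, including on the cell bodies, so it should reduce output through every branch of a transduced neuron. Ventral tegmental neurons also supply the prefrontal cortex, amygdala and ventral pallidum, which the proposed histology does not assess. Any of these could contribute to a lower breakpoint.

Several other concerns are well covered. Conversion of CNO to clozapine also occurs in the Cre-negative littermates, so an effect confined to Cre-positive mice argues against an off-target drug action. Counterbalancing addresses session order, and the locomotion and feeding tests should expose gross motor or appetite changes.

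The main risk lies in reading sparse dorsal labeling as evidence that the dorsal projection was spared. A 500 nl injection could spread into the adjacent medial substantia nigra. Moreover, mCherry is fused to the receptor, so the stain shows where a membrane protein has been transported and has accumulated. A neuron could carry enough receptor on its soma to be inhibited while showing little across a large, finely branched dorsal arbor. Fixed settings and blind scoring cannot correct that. Can the stain at least tell us where most of the axons go? That would require the receptor to be equally detectable in ventral and dorsal branches, which nothing here tests. The same images could come from neurons that mostly innervate the accumbens, or from a broader population whose dorsal axons carry little receptor. Even calling the inhibited projection mainly mesolimbic therefore risks overstating its specificity.

My one request is to map the projections with Cre-dependent unfused mCherry in a few TH-Cre mice, matching the injections and cell body coverage, including any nigral spread. Any additional territory that this reporter fills should be treated as potentially inhibited.

With the present design, the concluding sentence should read: "Activating hM4Di in TH-Cre neurons targeted in the ventral tegmental area reduced effortful responding; receptor staining was dense in the accumbens and sparse in the dorsal striatum, but because the fusion may underreport axons and systemic CNO acts at cell bodies, inhibition may have included dorsal striatal and extrastriatal outputs as well as those to the accumbens."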